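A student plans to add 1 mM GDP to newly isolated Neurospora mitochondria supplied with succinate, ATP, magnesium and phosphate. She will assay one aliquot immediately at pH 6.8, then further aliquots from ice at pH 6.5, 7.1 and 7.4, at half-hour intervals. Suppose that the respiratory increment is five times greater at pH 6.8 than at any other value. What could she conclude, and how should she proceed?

Only one condition is tested on the material at its freshest. Any response confined to a preparation's first use will therefore appear as a peak at that condition, whatever variable is being scanned.

Baker's yeast mitochondria can show about 2.3-fold GDP stimulation initially, then about 1.25-fold for hours, a fivefold difference in increment with no change of medium. Similar behaviour in Neurospora is only a possibility, but it would produce this entire result, so she cannot yet claim a pH optimum.

She should report the first trace separately, since reordering could simply move the peak. Starting 15–30 minutes later, she should repeat pH 6.8 until two consecutive increments agree within normal error. She can then compare all four values in balanced order, ending at 6.8 to confirm stability. A true optimum should survive among those plateau traces.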